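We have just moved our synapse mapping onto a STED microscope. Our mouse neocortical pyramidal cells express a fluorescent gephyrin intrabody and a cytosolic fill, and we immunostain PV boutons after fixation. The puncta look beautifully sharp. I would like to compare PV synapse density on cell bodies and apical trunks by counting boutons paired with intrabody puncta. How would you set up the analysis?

Change the synapse definition first. Gephyrin is undetectable at roughly 20–35% of somatic PV synapses versus about 10% on dendrites, which depresses your soma/dendrite ratio. Neither intrabodies nor sharper images remove that bias. Add VGAT and GABA-A α1 staining, and count VGAT-positive PV boutons facing α1 on your cell, treating gephyrin only as an annotation. These percentages are provisional and α1 also needs validation, so measure each compartment's detection rate against independently identified synapses, ideally using electron microscopy. Subtract shifted-channel chance counts, then divide by the matching rate.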